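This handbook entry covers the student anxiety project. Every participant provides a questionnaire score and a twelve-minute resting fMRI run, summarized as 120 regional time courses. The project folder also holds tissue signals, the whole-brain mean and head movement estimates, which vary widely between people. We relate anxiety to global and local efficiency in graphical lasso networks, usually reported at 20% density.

1. Remove drift, white matter, cerebrospinal fluid and 24 motion regressors (six parameters, their lagged values, and both sets squared). This clears some artifact, although motion dependence persists.
2. **Regress out the whole-brain mean before graphical lasso.** Fit region = intercept + slope × mean signal, and keep the residuals. This weakens the motion effects that otherwise stand out at around 5–25% density and subside only in denser networks.
3. Never rely on making the mean a 121st node, because the metrics stay just as tied to movement. The penalty may suppress that node's edges, though this is unconfirmed.
4. Also process a copy that skips step 2, since global regression can distort differences between people.
5. Adjust individual penalties to match densities across 2–50%, so that edge counts are comparable.
6. Correlate each metric with mean framewise displacement at each density, and compare copies by paired bootstrap over participants. Support for step 2 is limited, so verify it locally.
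7. Model metric ~ anxiety + mean displacement + mean pairwise correlation to reduce leftover confounding. Real effects may shrink too if anxious students move more.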